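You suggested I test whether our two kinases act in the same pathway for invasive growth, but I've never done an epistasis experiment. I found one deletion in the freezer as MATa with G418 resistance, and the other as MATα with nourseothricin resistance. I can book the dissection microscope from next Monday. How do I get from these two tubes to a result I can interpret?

Cross the strains, dissect tetrads, and compare invasion in wild type, both singles and the double from that cross. First confirm that both are in the same invasive background, such as Sigma, because S288C doesn't invade and a mixed cross would confound the result.

1. This week, streak each strain on its drug, using YPD with 200 µg/mL G418 or 100 µg/mL nourseothricin, and confirm the deletions by PCR.

2. Mix them on YPD, leave overnight at 30°C, and streak on both drugs to select diploids.

3. Grow a diploid overnight, wash, and aerate in 1% potassium acetate, with any required supplements, at room temperature for five to seven days. Monday is probably too soon, so book the following week and use Monday to practice on someone's spare tetrads.

4. Digest with Zymolyase for about ten minutes and dissect 20 tetrads. With unlinked genes, a quarter of the spores should be doubles. If those are consistently missing while the other genotypes grow, suspect synthetic lethality.

5. Replica plate onto each drug, check that each marker segregates 2:2, and test mating type. Keep three or four segregants per genotype, matched for mating type and auxotrophies. If your MATα parent derives from the Sigma stock MLY40α, sequence it for that stock's RIM15 stop (1216G>T) and, if present, keep only segregants that lack it. The stop strengthens some deletions' effects on colony wrinkling, though whether it affects invasion is uncertain.

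6. Spot equal amounts of all four genotypes on the same YPD plates, with a flo11 deletion if available. Grow for three days at 30°C, photograph, wash under a gentle stream of water, and photograph again. Measure what remains relative to growth before washing, and repeat on three days.

If both singles reduce invasion and the double is no worse than the stronger single, that supports a shared pathway. Independent effects should roughly multiply, so two singles at 50% predict a double near 25%, while a much worse double suggests redundancy. If the singles have opposite phenotypes, the one the double resembles probably acts downstream.

The usual trap is a single that already washes off completely, leaving the double no room to look worse. Wash test both singles now, and try longer growth or a FLO11 reporter if that happens.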